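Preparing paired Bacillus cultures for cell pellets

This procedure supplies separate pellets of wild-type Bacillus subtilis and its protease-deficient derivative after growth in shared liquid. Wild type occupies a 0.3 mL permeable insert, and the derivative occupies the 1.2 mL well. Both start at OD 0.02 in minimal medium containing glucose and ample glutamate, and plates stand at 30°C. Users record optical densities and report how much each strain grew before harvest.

1. Read the medium recipe before assigning compartments. When protein is the only nitrogen source, a large excess of protease-deficient cells can drain the digestion products and stall both strains. This medium supplies glutamate, which both take up directly. Growth does not depend on the protease, so use the layout as written, even though the derivative makes up 80% of the inoculum.

2. Grow three independent starters of each strain and wash them in the assay medium. Independent starters capture biological variation, and washing removes spent broth.

3. Adjust the suspensions to OD 0.02 and load the stated volumes. Matching starting densities makes the later readings easy to compare.

4. Include a sterile blank and each strain alone. The blank gives the background reading and reveals contamination. Coculture results vary among labs and organisms, and the single-strain wells let you confirm that your own stocks grow unaided.

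5. Incubate in a humidified box, initially allowing three days. Humidity limits evaporation, which would otherwise inflate the density in the small insert. Expect growth on both sides.

6. Resuspend and read matched wells daily until the values level off. Cells in static cultures settle or form films, so unmixed samples are unreliable. Dilute dense samples into the instrument's linear range.

7. Subtract the blank and divide final OD by starting OD to report fold growth. If total biomass is needed, multiply each OD by its compartment volume and add the products, because the two sides hold different amounts of liquid.

8. Collect each compartment with a fresh tip and centrifuge it separately to keep the pellets pure. Report the mean growth and its spread across starters. These values can be read as ordinary growth measurements, with no adjustment for the proportion of strains.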